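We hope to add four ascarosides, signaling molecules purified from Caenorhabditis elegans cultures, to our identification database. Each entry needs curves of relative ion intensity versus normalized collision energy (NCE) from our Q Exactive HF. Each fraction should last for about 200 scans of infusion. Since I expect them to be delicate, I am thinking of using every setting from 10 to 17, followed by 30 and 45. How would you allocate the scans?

Spend the first 75 finding where each spectrum starts to change. Lipid mediators on the Q Exactive HF often hold nearly constant relative intensities up to about NCE 18. Whether ascarosides do is unsettled, but if so, eight of your ten settings would duplicate one another.

Take about 15 scans each at 10, 14, 18, 20 and 24 for every compound. Extract ions within 5 ppm and divide each intensity by its scan's summed intensity. If the lowest three settings differ by more than the scan-to-scan scatter, keep low energies in your design. If all five match, search higher for the first change.

If change starts between 18 and 24, first try one point in the flat region and close spacing above it. For an edge at 18, that could be 10, 18, 20, 22, 24, 27, 32 and 40, although this shortcut has not been shown to equal a full sweep. Extend toward 60 for any fragment still climbing.

Enter measured intensities for any flat region in your database, and reserve fitted predictions for energies above it.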